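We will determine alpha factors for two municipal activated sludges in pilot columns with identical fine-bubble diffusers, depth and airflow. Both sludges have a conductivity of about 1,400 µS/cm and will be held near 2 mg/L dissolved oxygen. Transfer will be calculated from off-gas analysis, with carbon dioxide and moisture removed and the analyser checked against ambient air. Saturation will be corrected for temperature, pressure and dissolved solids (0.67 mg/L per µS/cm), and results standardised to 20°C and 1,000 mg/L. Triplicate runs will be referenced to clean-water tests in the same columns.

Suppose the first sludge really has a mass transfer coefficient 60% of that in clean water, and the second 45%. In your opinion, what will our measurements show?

The design compares like with like. Each sludge is referenced to clean water in the same columns, with matching diffusers, depth and airflow. Removing carbon dioxide and moisture makes the gas balance straightforward, and the ambient air check anchors the oxygen readings. At 2 mg/L dissolved oxygen, the driving force is large, so small errors in saturation are not greatly magnified.

One input that is assumed is the conversion from conductivity to dissolved solids, which can range from about 0.55 to 0.9 depending on the ions present. Could choosing 0.67 bias alpha? At 1,400 µS/cm, it gives about 940 mg/L, while the extremes give 770 and 1,260 mg/L. The estimate could therefore be roughly 170 mg/L too high or 320 mg/L too low.

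That error enters in two places. Oxygen solubility falls by only about 0.6% per 1,000 mg/L of salt, so saturation would be wrong by roughly 0.2% at worst. Standardising the transfer coefficient to 1,000 mg/L is more sensitive, at roughly 1% per 100 mg/L, which gives a worst case of about 3%. Together these would shift either alpha by no more than about 0.02, comparable to ordinary scatter between runs and far below the 0.15 separating the sludges. Both are municipal sludges of the same conductivity, so they would also share most of the error, leaving their ratio almost untouched. The conversion would deserve attention in a strongly saline wastewater, but 0.67 is adequate here.

Your measurements should recover the real values, with alpha close to 0.60 for the first sludge and 0.45 for the second. The triplicates should separate them clearly, with the second transferring oxygen about 25% less effectively than the first under the same conditions.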